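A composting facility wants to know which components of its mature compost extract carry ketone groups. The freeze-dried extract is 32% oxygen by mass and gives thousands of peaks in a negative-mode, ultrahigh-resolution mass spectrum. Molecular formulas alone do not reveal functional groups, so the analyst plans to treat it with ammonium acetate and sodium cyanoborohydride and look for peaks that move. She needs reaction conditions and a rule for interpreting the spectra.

Measure labeling at several reagent doses and work at the maximum. The reasoning follows from how a product peak arises.

Converting a ketone to a primary amine removes one oxygen atom and adds one nitrogen and three hydrogens, a gain of 1.0316 Da, or 2.0287 Da with nitrogen-15. The product's intensity reflects the amount of ketone multiplied by conversion, recovery and ionization response. A small peak therefore says little until conversion has been optimized.

Simple kinetics suggests that conversion approaches a ceiling as reagent increases. In natural organic matter, however, labeling can turn downward, roughly halving at five times the optimum. One weak spectrum then fits two very different doses. The downturn is unexplained, and its position for compost must be measured.

Because ketone content is unknown, scale to oxygen: 2 mg × 0.32 ÷ 16 gives 0.04 mmol. Center the series on 10 equivalents of ammonium acetate and 2 of cyanoborohydride, here 0.4 and 0.08 mmol. Include fivefold lower and higher doses and replicate reagent-free controls.

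Use 1 mL of anhydrous methanol per portion under argon, omit sieves, and add the hydride 30 minutes after the acetate. Stir for 48 hours at room temperature. Evaporate, redissolve at pH 2 in a fume hood because of hydrogen cyanide, and clean up by solid-phase extraction.

Since ionization could distort intensities, select the dose that maximizes both nitrogen-containing signal and extracted nitrogen. New formulas should overwhelmingly contain nitrogen. Further conversion comes from waiting up to 168 hours, which sacrifices carbon recovery.

Native compounds can occupy product masses, so test one, two and three shifts against controls, requiring (product/precursor) treated > T × (product/precursor) control. Increase T until comparisons between controls yield under 1% as many detections as treated-versus-control comparisons.

Finally, remaining precursors mix unreacted ketones with ketone-free isomers, making the abundance an approximate lower bound. It also includes any reacting aldehydes.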